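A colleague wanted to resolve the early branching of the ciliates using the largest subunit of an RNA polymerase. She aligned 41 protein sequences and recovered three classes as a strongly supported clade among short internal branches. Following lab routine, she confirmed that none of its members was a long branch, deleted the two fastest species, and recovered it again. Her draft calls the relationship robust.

The draft's conclusion is premature, because a cluster of slow sequences would pass both checks. Moderately fast lineages can keep attracting each other after the extremes are gone, stranding the conservative ones together through ancestral similarity.

She should ask whether divergence alone, measured without her tree, predicts the membership. One measure is the number of unique substitutions at columns invariant in all but one or two sequences. Another is where 100 random sequences of matching length and average composition attach, each analyzed separately by parsimony with 20 random addition orders. Above all, she should remove sequences or groups drawing at least 5% and repeat about four times, relying on ranks as taxa dwindle. She should then repeat both measures with each remaining lineage's slowest member.

If her three classes stay at the slow end, "robust" must become "indistinguishable from artifact". If they cut across the ranking and known functional differences, and survive other models, provisional acceptance is fair. These lightly tested diagnostics cannot disprove the clade, so she should consult other genes either way.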